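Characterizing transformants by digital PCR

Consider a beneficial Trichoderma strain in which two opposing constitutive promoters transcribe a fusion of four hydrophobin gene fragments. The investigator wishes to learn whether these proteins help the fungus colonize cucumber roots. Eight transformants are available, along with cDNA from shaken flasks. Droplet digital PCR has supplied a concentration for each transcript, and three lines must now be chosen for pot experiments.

Precise counting establishes knockdown only under the conditions sampled. Targets suppressed in a flask can recover on a plant, or overshoot wild type, although the construct is constitutive. Lines for a root experiment should therefore be chosen with RNA from colonized roots.

Begin with a wild-type time course on cucumber to locate early and established stages spanning the induction of all four genes. At both stages, collect at least three biological replicates of each transformant, the parent and an empty-vector control. Design assays outside the fused fragments, and include untargeted hydrophobins.

For each gene, divide its copies per microliter by the geometric mean for stable, fungus-specific references. Divide this ratio by the parent's ratio in roots of the same age. A value of 0.2 means 80% knockdown, whereas 2 means a doubling.

Compare lines one gene at a time, noting which transcripts are abundant. A target that escapes throughout calls for a new construct or a narrower conclusion. Few fungi have been examined for this behavior, and its frequency in beneficial strains is uncertain. Setting root values beside flask values reveals whether it occurs.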